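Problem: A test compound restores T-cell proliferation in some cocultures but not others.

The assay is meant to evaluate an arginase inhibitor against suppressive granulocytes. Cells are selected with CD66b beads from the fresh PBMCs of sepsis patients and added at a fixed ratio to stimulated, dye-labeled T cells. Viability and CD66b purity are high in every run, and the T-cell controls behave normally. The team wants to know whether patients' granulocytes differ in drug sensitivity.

Possible cause: The wells may contain different mixtures of cells. In sepsis, CD66b beads can recover monocytic cells that are CD66b-low CD14⁺CD15⁻ as well as granulocytic cells that are CD66b-high CD14⁻CD15⁺. A single positive gate scores both as pure, although they may suppress T cells by different routes. The decisive check is to display CD66b against CD14.

1. Reserve cells from each patient before and after selection. Stain for viability, CD66b, CD14, CD15, CD11b, CD33 and HLA-DR.

2. Select live singlets with a scatter gate wide enough for monocytes, then draw the CD66b versus CD14 plot. Do not rely on CD15 alone, because its separation can be poor in septic samples.

3. Place positive thresholds using fluorescence-minus-one controls, and put the low/high boundary between the populations you observe. Record both percentages for each patient. Low HLA-DR on the monocytic cells indicates an M-MDSC-like phenotype.

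4. If double-positive events might be monocytes stuck to neutrophils, examine them by imaging.

5. To test the drug on granulocytes specifically, sort CD66b-high CD14⁻ cells. Alternatively, remove CD14⁺ cells ahead of selection and stain the product again. Repeat the coculture with these cells.

6. Describe unseparated products as CD66b⁺ cells enriched from PBMCs, stating their granulocytic and monocytic shares. For earlier runs without CD14 data, say that both may have been present. Suppression by a mixture does not show which subset was responsible, so reserve an unqualified PMN-MDSC label for granulocytic cells shown to suppress.

7. If you also measure RNA, check whether VCAN and CSF1R follow the monocytic share and whether differences between responders and nonresponders remain after adjusting for it.

Limits: Support for this mixture is still narrow, and its frequency and mechanism are unsettled. If your plots show essentially no monocytic cells, look elsewhere for the variable drug response.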